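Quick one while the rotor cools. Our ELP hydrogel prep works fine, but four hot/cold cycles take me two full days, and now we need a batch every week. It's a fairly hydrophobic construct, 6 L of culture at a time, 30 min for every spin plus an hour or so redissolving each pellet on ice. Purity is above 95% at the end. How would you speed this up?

I'd first try dropping to two or three cycles. Run samples from each round of your next batch on a gel and stop where purity levels off. Check A260/A280 too, plus endotoxin if the gels will meet cells, since later rounds may be removing things you can't see.

Then tighten each cycle:

- Break up the pellets. Mash them with a spatula in ice-cold water or low-salt buffer and stir in the cold room, which can cut that hour to 15 to 20 minutes.
- Shorten the hot spins. Around 10 to 15 minutes at 10,000 to 15,000 g is usually enough, provided the supernatant is clear.
- Shorten the cold spins too. Try 2 to 5 minutes at about 17,000 g on an aliquot, and check on a gel that contaminants still clear. If your ELP starts aggregating near 4°C, this may also save product that a long spin would pellet.
- Reduce the volume after round one, so everything fits in one run of 50 ml tubes. Don't overconcentrate, or a hydrophobic ELP can separate during the cold spin.
- Stop waiting for rotors. Keep one warm and one cold, or trigger with salt at room temperature.

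If nucleic acid is what forces the extra rounds, add polyethyleneimine to about 0.5% before clarifying, unless your ELP is acidic. If it's still too slow, organic solvent extraction suits many hydrophobic ELPs, though it needs a small trial.

Three faster cycles should fit into a day. Confirm that the first batch gels normally, then consider making double batches fortnightly and storing them lyophilised.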